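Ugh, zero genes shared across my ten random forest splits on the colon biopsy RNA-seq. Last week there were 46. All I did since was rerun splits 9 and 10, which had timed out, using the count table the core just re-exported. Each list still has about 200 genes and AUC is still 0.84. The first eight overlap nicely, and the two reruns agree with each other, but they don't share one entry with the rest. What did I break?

Probably nothing in the model. My bet is that the re-exported table names its genes differently, since the reruns agree with each other and AUC hasn't moved. Print five entries from an old list and a new one, then check these in order:

- The ID format may have changed, with Ensembl version suffixes added or dropped, or symbols replacing IDs. Strip the suffixes or map both sets to unversioned Ensembl IDs using the core's annotation.
- The new file may load differently, leaving you with row numbers as names, or stray quotes and spaces. Set the ID column explicitly and clean the strings.
- If you save column positions instead of names, a reordered table would scramble them. Translate each list using the table that produced it.

The quickest test is to intersect all gene IDs from the two tables as your script loads them. Almost no overlap confirms a naming problem. After harmonising, compare the samples and counts. If they're identical, just recompute the intersection. If last week's 46 came from the eight finished splits, expect 46 or somewhat fewer.

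If the counts differ, ask the core what changed and rerun all ten on one table with the same seeds. Consider reporting genes selected in at least eight of ten splits, since one odd run can empty a strict intersection.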